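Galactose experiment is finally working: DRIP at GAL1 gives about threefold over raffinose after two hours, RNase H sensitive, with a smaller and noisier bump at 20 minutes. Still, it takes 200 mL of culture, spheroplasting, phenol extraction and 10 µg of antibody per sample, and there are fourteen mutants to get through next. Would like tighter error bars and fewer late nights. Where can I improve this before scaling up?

The biggest saving is probably shrinking the prep. Fifty mL at an OD600 of 0.6 to 0.8 should supply enough DNA for qPCR. Using one wild-type preparation, test 2, 5 and 10 µg antibody against 2 to 4 µg DNA, and take the lowest amount that preserves recovery and induction.

Screen at two hours only, since the 20-minute bump is too noisy to rank mutants. Grow overnight in raffinose, add galactose to 2% at matched densities, and flash-freeze pellets so extraction can wait for another day. Standardize spheroplasting by cell number, use phase-lock tubes for the phenol, and run overnight IPs with magnetic beads. Compare this version once against your current protocol before committing. Column extraction could replace phenol, but only if it retains the signal side by side.

DRIP can miss freshly induced hybrids, probably because they fall apart during extraction. If 20 minutes matters, try formaldehyde-crosslinked ChIP of FLAG-tagged RNase H1 (R-ChIP), which takes 20 OD units and no spheroplasting or phenol. It may not do better at GAL1, so pilot it in wild type against uninduced cells and an induced empty-vector control. Every mutant would need the construct, and the extra enzyme can remove some hybrids.

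For tighter errors, run three independent cultures per strain on different days, in batches of four or five mutants with wild type in each. Calculate percent input, compare with that batch's wild type, and include an aliquot of one pooled reference prep to reveal IP drift. Keep RNase H controls for wild type initially, then add them and the early time point for hits.

Save a small pellet from every culture for GAL1 RT-qPCR, because a mutant that induces poorly can look like one that makes fewer hybrids.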